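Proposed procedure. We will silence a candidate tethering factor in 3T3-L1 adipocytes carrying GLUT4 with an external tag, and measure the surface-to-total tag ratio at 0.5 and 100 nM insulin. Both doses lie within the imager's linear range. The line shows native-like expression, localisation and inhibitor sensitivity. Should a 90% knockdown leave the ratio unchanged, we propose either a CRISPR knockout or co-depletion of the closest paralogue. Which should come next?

Comments. A saturated detector could hide a modest change, but your signals are within the linear range.

Both follow-ups strengthen the intervention while keeping the same indirect readout. When a surrogate has never been shown to follow the real target under that sort of intervention, a null result may belong to the surrogate, and pushing harder leaves that possibility untested.

Your surrogate is the tagged transporter. GLUT4 reporters that seem normal in all the ways you list can be largely insensitive to knockdowns that alter endogenous GLUT4. This rests on one construct, and whether the tag, promoter, extra GLUT4 or normalisation is responsible is unresolved. You could nonetheless spend months pursuing residual protein or redundancy when the first knockdown already had a phenotype. I would postpone both options and do this:

1. Repeat the knockdown in parental adipocytes. Stain with LM048 on live, cold cells without glucose, then fix. Expect about a fivefold insulin response in controls, and check that GLUT4 siRNA lowers staining.
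2. Report surface and total GLUT4 separately, because protein loss can cancel out of a ratio.
3. Before reusing the reporter, deplete about ten known regulators comparably in both lines, co-staining surface transferrin receptor.
4. Fit reporter-line responses against parental responses, each relative to non-targeting siRNA. Look for a slope near one and scatter consistent with noise. A flat slope for GLUT4 alone implicates the reporter, while two flat slopes call for checking transfection and noise.
5. Move to the knockout or paralogue only if endogenous GLUT4 is also unaffected.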